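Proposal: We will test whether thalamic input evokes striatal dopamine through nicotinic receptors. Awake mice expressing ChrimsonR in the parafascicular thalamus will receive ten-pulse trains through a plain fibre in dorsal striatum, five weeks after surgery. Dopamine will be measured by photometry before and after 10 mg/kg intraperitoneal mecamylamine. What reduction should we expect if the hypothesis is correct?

Review: This design pits a massive input against what may be a partial impairment. Under those conditions, an output can stay near its upper limit although the process behind it is much weakened. A Borrelia mutant that colonises poorly can reach its parent's numbers in immunodeficient mice, probably because burdens plateau. The defect appears with a smaller inoculum.

Your train is the counterpart of the large inoculum, and partly blocked transmission that of the mutant. You might therefore see little reduction even if you are right, and reject the hypothesis.

With cortical terminals in dorsomedial striatum, this dose can indeed leave optogenetic dopamine intact, although it strongly reduces visual responses. Local infusion removes about 60% of that same optogenetic response. Strong drive overcoming the block is an untested explanation, so I would not count on the equivalent of a smaller inoculum. For thalamic terminals I suspect the same problem, but cannot promise an effect size.

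Please budget for optofluid cannulas and test at the recording site. Record a baseline, infuse 2 µg/µL mecamylamine at 0.06 µL/min for ten minutes, and repeat. Make the primary outcome the percentage remaining after drug versus saline, infused in the same mice on counterbalanced days.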